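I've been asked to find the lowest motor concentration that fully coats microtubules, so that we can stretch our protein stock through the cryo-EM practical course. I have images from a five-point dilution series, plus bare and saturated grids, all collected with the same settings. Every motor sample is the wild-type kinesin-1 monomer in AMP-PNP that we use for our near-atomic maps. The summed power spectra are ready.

The 80 Å layer line depends on both how many heads are bound and how precisely they sit. Its intensity goes roughly as f² × exp(−4π²σ²/80²), with f the occupancy and σ the root-mean-square axial displacement in ångströms. That causes trouble when a mutation or nucleotide lets attached heads sway. In that case I would need real-space density and co-sedimentation to distinguish disorder from absence.

Here, though, every decorated grid carries the same wild-type head in AMP-PNP, which binds rigidly enough for our best maps. Dilution changes the number of heads, while σ should stay small and constant. The layer line is therefore a suitable measure, and I'll use the existing spectra.

I'll subtract local background, divide each 80 Å intensity by its 40 Å intensity to put the datasets on a roughly common scale, and plot the result against concentration. The bare grid marks the floor, and the saturated grid marks the plateau. I'll recommend the lowest concentration that reaches that plateau within the variation between micrographs.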